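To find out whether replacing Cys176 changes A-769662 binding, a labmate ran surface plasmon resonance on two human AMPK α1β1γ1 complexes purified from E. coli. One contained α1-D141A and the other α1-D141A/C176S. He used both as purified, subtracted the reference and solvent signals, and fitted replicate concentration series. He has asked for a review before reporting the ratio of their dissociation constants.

Comparing the proteins as purified is standard, but it can confuse a mutation's direct effect with a difference in phosphorylation. That happens with catalytically competent AMPK from bacteria, where wild-type autophosphorylates β1-Ser108, stabilising the drug pocket, and C176S does not.

Both of these complexes carry D141A, however, and are kinase-dead. Neither can autophosphorylate, so they already match at Ser108 and need no enzyme treatment. His analysis is sound. He should report the ratio with its uncertainty as the substitution's effect on binding to the unphosphorylated D141A complex.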